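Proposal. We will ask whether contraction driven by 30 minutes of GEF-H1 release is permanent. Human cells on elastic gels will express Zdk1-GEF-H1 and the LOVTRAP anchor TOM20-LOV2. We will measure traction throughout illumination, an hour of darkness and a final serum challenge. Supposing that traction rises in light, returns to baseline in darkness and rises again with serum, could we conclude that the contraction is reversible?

Review. Dying cells also stop pulling, but the serum response would exclude that explanation. A subtler issue is that darkness stands in for removal of the stimulus, and starting a shutdown doesn't ensure that it finishes. Although LOV2 resets quickly, this anchor recaptures GEF-H1 inefficiently, probably through aggregation. Even a redesigned anchor leaves about half of cells unrecovered after long exposures.

Some cargo may well stay free here. That misleads when a response persists and is credited to cellular memory. In your supposed result, though, the response disappears. Leftover GEF-H1 could make a reversible contraction look permanent, but a contraction that has ended in responsive cells was evidently not permanent, wherever the cargo is. Since you claim neither a relaxation rate nor a mechanism, the conclusion would stand with the present anchor and design.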